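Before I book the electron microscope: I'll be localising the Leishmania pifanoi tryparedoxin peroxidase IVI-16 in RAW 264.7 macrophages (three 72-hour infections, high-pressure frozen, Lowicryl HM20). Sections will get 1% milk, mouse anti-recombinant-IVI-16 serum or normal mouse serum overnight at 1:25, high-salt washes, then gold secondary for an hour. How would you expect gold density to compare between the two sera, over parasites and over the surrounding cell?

I'd expect the antiserum to give much denser gold over the parasites than normal serum does, with a far smaller difference over the macrophage. Tryparedoxin peroxidases are abundant, and high-pressure freezing with HM20 generally preserves epitopes well. Normal serum should leave a sparse scatter everywhere.

What makes me pause is that this enzyme is a peroxiredoxin, and macrophages have plenty of their own. Could the antiserum label those and imitate export? It would need antibodies against epitopes shared with the mouse proteins. But you raised it in mice, and RAW cells are mouse cells, so self-tolerance should steer the response strongly towards the parasite-specific parts. That makes substantial cross-labelling unlikely. Any uninfected cells in your sections will also show you the antiserum's host background at no extra cost.

A 1:25 dilution overnight is fairly concentrated, but both sera get the same treatment, and the milk and high-salt washes should limit sticking. Any binding by the secondary alone is shared too.

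So the straightforward expectation holds. Parasites should be clearly labelled, plausibly several-fold or more above normal serum, although the exact ratio depends on titre. Host cytosol and nucleus should be low and close to control, with perhaps a modest excess in or near the vacuole if antigen gets out of the parasites. I'd book the microscope and count particles per square micrometre in each compartment, comparing the sera within each infection.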